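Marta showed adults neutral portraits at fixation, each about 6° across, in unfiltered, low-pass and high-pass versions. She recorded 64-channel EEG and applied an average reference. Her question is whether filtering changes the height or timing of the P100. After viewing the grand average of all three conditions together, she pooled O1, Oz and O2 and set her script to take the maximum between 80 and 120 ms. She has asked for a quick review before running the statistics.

Marta should change her electrodes first. Small, central high-pass faces can evoke a negative peak at O1, Oz and O2 just when the P100 is expected. Her combined average could conceal it, since two positive responses outweigh one negative response. Her script might then report a window boundary or a rebound as the P100.

She should plan on PO7 and PO8 for all three versions. The reversal is not reported consistently, so she needs to plot each condition at all five sites, with scalp maps near 100 ms, and keep only sites that peak positively throughout.

Her window is also tight. Labs disagree about whether the high-pass P100 leads or lags, and whether it is weaker or stronger, so she should assume no order. She can begin with 60 to 140 ms and extend the end for all conditions until every peak has room on either side.

For each participant, condition and electrode, she should record the highest local maximum, confirm that it precedes the N170, and flag missing peaks. She can then test amplitude and latency with filter and hemisphere as within-participant factors.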